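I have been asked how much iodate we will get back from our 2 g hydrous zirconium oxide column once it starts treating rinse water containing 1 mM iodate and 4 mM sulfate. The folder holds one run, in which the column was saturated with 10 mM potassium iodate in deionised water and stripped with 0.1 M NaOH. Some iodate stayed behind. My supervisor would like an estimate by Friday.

I can't carry that residue over, either as a percentage or per gram, because it depends on how the column was loaded. Concentrated pure iodate leaves a resistant portion that largely vanishes with more dilute, sulfate-bearing feed. Sulfate may compete for the irreversible sites, though that is unproven. My estimate is therefore lower capacity and nearly complete recovery. To check, I'll load fresh oxide with the rinse water itself, strip with 0.1 M NaOH, and divide iodate released by iodate bound. I'll run several cycles, reconditioning with acid, since the first may recover less.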